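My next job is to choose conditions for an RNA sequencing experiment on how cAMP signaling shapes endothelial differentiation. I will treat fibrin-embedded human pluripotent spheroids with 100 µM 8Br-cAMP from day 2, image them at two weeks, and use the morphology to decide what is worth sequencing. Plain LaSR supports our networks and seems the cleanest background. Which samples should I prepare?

Each image will record a response to the compound in a particular medium. In one line at any rate, 8Br-cAMP produces endothelial sheets with added VEGF and FGF2, and basal cultures miss this, although untreated networks end up alike. With plain LaSR alone, I could sequence samples that lack the most interesting response. Vessel measurements can overlook sheets too, so I'll score those separately. I'll prepare four groups, vehicle and 8Br-cAMP each with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, and choose sequencing samples after comparing within each medium.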